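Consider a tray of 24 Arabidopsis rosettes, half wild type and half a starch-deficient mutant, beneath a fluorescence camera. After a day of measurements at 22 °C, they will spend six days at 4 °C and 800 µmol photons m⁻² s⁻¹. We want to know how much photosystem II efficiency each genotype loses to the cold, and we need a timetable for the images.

Each value of ΦPSII = (Fm′ − F′)/Fm′ requires a saturating pulse. Chilled leaves repair slowly, so harm from successive pulses may accumulate. Hence observed loss equals cold-induced loss plus measurement-induced loss.

Counting photons cannot bound the second term, which can be substantial at intervals under an hour despite negligible added light. Therefore start at 60 minutes. Hold any daytime dark relaxation near two minutes, since longer darkness can add stress too.

The threshold is poorly established, so estimate that term by comparing Fv/Fm with plants pulsed only before dawn. If a deficit appears, image less often.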